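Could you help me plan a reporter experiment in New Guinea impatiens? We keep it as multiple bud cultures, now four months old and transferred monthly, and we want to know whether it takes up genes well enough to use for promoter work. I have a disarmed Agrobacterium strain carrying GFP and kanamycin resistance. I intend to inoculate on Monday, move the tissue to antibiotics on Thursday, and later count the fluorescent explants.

A count of fluorescent explants reflects how long the tissue spent with active bacteria as well as how receptive the plant is. Bud clusters of the related Impatiens walleriana give little or nothing after two or three days of co-culture, yet transform usefully after six or seven. A Thursday transfer alone could make you reject a workable plant.

That timing has limited support and may not carry over to your species. Some plants do best at about three days, so test it directly.

1. Cut clusters about 5 mm wide. Allow four plates of ten for each of five durations: three, five, six, seven and nine days.
2. Bring the bacteria to an OD600 of 0.5 in half-strength MS with 30 g/L sucrose and 200 µM acetosyringone, pH 5.4.
3. Submerge the clusters for 30 minutes at room temperature, then pipette away the liquid.
4. Lay them in 100 mm dishes on filter paper given only about 40 µL of inoculation medium, without agar. This near dryness restrains the bacteria and makes the longer durations practical.
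5. Incubate in darkness at 24°C, checking for drying and overgrowth.
6. On each group's assigned day, move it to bud multiplication medium with 50 mg/L kanamycin and 250 mg/L carbenicillin. These are walleriana working doses, so check that the kanamycin stops your uninoculated tissue.
7. Score every group at the same interval after inoculation. Divide GFP-positive explants by all inoculated explants, and record browning and overgrowth.
8. Repeat the experiment, then adopt the shortest duration with near-maximal expression and healthy regeneration.

If clean, healthy clusters express poorly, try more time before wounding or vacuum infiltration. For stable promoter lines, elongate shoots under the same selection, root at 35 mg/L kanamycin, and confirm uniform fluorescence and integration, counting one event per starting cluster.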